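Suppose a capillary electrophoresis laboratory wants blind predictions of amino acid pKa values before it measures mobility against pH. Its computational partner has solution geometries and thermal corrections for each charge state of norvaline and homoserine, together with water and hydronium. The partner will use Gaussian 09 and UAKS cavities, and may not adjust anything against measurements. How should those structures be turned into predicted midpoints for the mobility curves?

Each midpoint approximates a pKa. For proton transfer to water, −log K = ΔG/1.364 (kcal/mol, 298 K, 1 M). Including water's concentration gives pKa = ΔG/1.364 − 1.74.

Solvation errors therefore matter unless they cancel. Electron density spills beyond the cavity unequally across charge states, so its treatment affects ΔG. IEF-PCM typically overshoots here, and D-PCM improves matters only when that spill is explicitly compensated.

Hence compute everything with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, supplying `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Keep that basis, since the radii were calibrated with small ones. This preference is empirical and narrowly supported, so try a known analogue too.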